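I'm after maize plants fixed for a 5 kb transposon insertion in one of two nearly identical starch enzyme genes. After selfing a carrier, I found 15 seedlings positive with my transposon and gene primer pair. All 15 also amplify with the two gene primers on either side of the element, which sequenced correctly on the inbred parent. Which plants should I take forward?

Sequence the apparent wild-type band from those 15 seedlings before choosing. When both target alleles are interrupted, primers that were specific on the parent may amplify the duplicate gene, disguising homozygotes as heterozygotes. Read the positions where the genes differ. Plants showing only the duplicate's bases are probable homozygotes, so keep them and confirm with primers whose 3' ends discriminate better. If every read matches the target, chance hardly explains the missing homozygotes, since (2/3)^15 is about 0.2%. In that case, suspect an abnormal insertion and seek another allele.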